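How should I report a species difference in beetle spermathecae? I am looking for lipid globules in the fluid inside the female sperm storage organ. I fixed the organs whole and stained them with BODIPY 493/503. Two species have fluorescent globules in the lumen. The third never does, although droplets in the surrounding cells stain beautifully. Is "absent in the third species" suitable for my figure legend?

Write "undetermined" for now. Those cellular droplets prove that dye arrived at the wall, which may still block entry in this species. That possibility needs checking in your organ. Slit some spermathecae, restain, and look beside the slit, making sure the contents have not escaped. Treat a positive species identically to check that globules survive. If globules light up, score them present. Absence requires exposed contents that are negative with both BODIPY and a chemically unrelated dye, plus no matching globules under differential interference contrast. Skip detergents, which can extract lipid.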